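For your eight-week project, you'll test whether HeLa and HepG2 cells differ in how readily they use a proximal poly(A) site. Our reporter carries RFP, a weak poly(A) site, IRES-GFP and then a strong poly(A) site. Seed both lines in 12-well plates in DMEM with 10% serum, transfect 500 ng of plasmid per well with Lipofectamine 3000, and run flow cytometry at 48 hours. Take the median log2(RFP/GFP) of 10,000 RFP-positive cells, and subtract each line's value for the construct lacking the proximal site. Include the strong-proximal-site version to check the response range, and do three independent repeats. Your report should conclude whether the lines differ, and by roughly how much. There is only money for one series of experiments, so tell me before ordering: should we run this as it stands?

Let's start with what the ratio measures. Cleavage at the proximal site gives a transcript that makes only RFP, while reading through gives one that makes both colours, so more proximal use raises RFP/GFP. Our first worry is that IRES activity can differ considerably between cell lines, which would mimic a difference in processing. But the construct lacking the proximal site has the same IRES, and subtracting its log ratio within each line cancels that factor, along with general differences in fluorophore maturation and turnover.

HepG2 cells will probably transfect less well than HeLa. A ratio within each cell corrects for how much RNA is made, but does it correct for how that RNA is made? Our transcripts will come from many free plasmids, whereas the cell's own come from chromosomes. Cleavage is coupled to transcription, so that setting could affect site choice, and subtracting a construct with no choice to make cannot remove it.

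We can reason our way to that possibility, but not to its size or direction. What experiments have found, though the evidence is limited, is that transient transfection can make HeLa and HepG2 look much alike, while the same reporter integrated into the genome shows greater proximal use in HepG2, as endogenous genes do. The cause is untested, so we cannot assume that less plasmid would fix it. A small difference with a tight interval could mislead us.

Let's not order it as it stands. We should move all three constructs into a selectable piggyBac vector and make three independent pools of each in each line. After about two weeks of selection and passage, we can read the same corrected ratio, treating pools as replicates. A parallel unselected culture without transposase should have gone dark by then, showing that free plasmid has cleared. With prompt cloning, that fits our eight weeks.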